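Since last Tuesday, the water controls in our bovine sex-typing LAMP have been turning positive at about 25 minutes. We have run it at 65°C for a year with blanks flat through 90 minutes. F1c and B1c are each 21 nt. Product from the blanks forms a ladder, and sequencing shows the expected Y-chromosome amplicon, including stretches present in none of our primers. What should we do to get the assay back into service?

Treat this as contamination and keep your primer design. When the primers themselves generate background, shortening both F1c and B1c to around 12-17 nt can help. Your blanks, however, contain target sequence that no primer could have supplied. Real template is getting in, most likely from earlier reactions, and shorter stems would amplify it too.

Discard opened water, master mix and working primer aliquots. Clean benches, racks and compatible pipette surfaces with freshly diluted 10% household bleach, allow about ten minutes of contact, and rinse. Assemble reactions with fresh reagents and filter tips in an area that never receives amplified material. Keep finished tubes closed, and do any necessary gel work in another room with separate equipment and coats.

Next, run about 20 water controls for 90 minutes, closing them before you handle the positive control. If any amplify, replace one component at a time, including primer stocks, to locate the source. Resume testing once blanks stay flat and positives appear at their usual time, and repeat samples typed since the last clean run.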